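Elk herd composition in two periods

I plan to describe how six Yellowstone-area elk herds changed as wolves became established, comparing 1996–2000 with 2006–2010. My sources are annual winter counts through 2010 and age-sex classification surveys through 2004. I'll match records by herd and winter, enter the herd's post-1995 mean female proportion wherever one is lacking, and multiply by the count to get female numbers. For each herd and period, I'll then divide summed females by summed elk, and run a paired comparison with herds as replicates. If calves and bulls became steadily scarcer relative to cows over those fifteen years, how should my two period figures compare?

I first ask what summed females divided by summed elk actually responds to. It is a count-weighted average of the female proportions entered, so it carries information about composition only from winters when animals were classified.

Filling gaps with a mean would do modest harm if they were few and scattered. Here, though, classification ends in 2004, so every winter in 2006–2010 receives the same value. When I multiply that constant by the counts and divide by those counts, they cancel. Each herd's later figure is exactly its 1996–2004 mean. I would get the same number whether calves and bulls vanished or rebounded after 2004.

How much of a steady trend survives? With reasonably complete surveys, the early figure is centred on 1998 and the supposed later figure on 2000, rather than 2008. I would capture about two years of a ten-year change. For illustration, a true rise of ten percentage points would appear as roughly two. The paired test could even be significant if all six herds shared the trend, but it would be comparing overlapping sets of early surveys.

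So I expect the later female proportion to be only slightly higher, showing roughly a fifth of the real increase, and it would not measure 2006–2010 composition at all. I would obtain classifications for those winters, or compare observed composition in 1996–2000 with 2001–2004 and use the counts through 2010 only to describe abundance.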